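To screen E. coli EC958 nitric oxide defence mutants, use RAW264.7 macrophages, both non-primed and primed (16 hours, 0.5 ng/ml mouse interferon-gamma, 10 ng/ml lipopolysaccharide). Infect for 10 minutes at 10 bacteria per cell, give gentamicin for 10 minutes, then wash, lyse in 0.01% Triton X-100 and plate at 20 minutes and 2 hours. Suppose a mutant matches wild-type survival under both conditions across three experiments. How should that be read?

Gentamicin enters macrophages poorly over short exposures, so it kills extracellular bacteria while sparing those already engulfed. Dilute Triton then releases the survivors with little harm to E. coli. The 20-minute count estimates uptake, and the 2-hour count divided by that value measures net early survival. Interferon-gamma and lipopolysaccharide induce nitric oxide synthase over several hours, whereas non-primed cells make little nitric oxide. A defence that is needed against nitric oxide should therefore show up as a mutant deficit that is larger in primed cells.

Two hours might seem too short for nitric oxide to come into play. That would matter if the macrophages had to induce the enzyme after infection, but 16 hours of priming means it should already be active when the bacteria arrive. Nitrite in the priming medium is a convenient routine confirmation. Mutant and wild type also share the same exposure and handling, and normalising to the first count allows for differences in uptake.

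Read the matching results as showing that the gene is not detectably required for EC958 survival during the first two hours in RAW264.7 cells, whether primed or not. This is compatible with a real role in nitric oxide defence, because E. coli has overlapping protective systems, including Hmp, NorVW and cytochrome bd-I. Score the mutant as negative in this screen, and report its survival relative to wild type with a confidence interval for each condition.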